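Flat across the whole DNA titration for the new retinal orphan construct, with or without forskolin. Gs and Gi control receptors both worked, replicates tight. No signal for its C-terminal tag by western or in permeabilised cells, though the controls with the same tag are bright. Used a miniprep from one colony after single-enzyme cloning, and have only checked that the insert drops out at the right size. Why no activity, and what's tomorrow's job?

The insert is probably in backwards. Single-enzyme cloning gives either orientation about equally often, and both release the same fragment. With no detectable protein, the flat assay says nothing yet about the receptor's activity.

Tomorrow, digest the miniprep with an enzyme that cuts well off-centre in the insert and one that cuts in the vector, working out both predicted patterns first. Send it for whole-plasmid sequencing too. Meanwhile, screen eight to twelve more colonies by PCR with a forward promoter primer and a reverse insert primer, which give a product only in the correct orientation. Grow two or three positives overnight and sequence them. If none is right, reclone with two different enzymes or by Gibson assembly.

If the original faces the right way, look in the sequence for a retained stop codon before the tag, a frameshift, or a missing start codon or Kozak sequence. A retained stop would mean you may have been making untagged receptor all along. If everything is correct, try a codon-optimised version with an N-terminal signal peptide or rhodopsin leader to improve expression.

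Confirm tag staining before repeating the titration, and warm western samples at 37 °C rather than boiling them, since GPCRs tend to aggregate.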